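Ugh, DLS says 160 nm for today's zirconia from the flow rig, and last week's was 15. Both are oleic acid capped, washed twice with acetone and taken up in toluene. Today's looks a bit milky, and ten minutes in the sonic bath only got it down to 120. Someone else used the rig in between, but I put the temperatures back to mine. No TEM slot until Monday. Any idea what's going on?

It's most likely aggregation, so the crystals themselves may be fine. Try these on small portions:

1. Washing may have stripped some ligand. Add about 20 µL of oleic acid per mL, warm to 60 °C for 30 minutes and sonicate. Clearing points to poor capping.
2. Leftover acetone or water can cloud toluene. Spin down, dry briefly under nitrogen and redisperse in dry toluene.
3. If neither helps, suspect residue or changed settings on the rig. Ask what was run, check flow rates, coil volume and back pressure, then flush with a compatible solvent and repeat.

Rerun last week's sample as a DLS control, and don't filter today's, as that hides aggregates. Similar XRD peak widths for both batches would confirm unchanged crystallite size before Monday.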